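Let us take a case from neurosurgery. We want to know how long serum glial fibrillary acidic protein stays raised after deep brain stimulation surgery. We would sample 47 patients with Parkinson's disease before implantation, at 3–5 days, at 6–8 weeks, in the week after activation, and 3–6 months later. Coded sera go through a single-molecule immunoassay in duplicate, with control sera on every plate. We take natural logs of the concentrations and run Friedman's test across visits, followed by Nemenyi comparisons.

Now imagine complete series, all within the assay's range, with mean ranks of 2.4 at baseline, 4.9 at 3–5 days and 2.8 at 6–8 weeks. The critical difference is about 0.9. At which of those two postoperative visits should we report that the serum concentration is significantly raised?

It helps to follow a GFAP molecule from the electrode track. It leaves an injured astrocyte, whole or as a fragment, and reaches the blood across a disturbed barrier or through fluid drainage. It is cleared over roughly a day or two, while the surrounding tissue releases more. At 3–5 days that supply can readily keep serum levels high. By 6–8 weeks the original molecules are long gone, so any excess would require continued release. Once drawn, GFAP is reasonably stable through ordinary clotting and freezing. Handling would have to differ greatly and consistently between visits to put the early sample at or near the top for almost every patient, and nothing here suggests that.

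The molecule then becomes a concentration, and you might wonder whether taking its log changes which visits differ. It could only do so by reordering a patient's five values, because Friedman's test and the Nemenyi comparisons use only those within-patient ranks. Logs preserve the order of positive numbers, so the effect is exactly zero. Raw concentrations would give identical results.

Your critical difference is also right for 47 patients and five visits at the 5% level. The 3–5 day visit exceeds baseline by 4.9 − 2.4 = 2.5 rank units, well beyond 0.9. The 6–8 week visit exceeds it by only 0.4.

Report serum GFAP as significantly raised at 3–5 days only. By 6–8 weeks it has fallen significantly from that early level, by 2.1 rank units, and is no longer detectably different from baseline. This doesn't prove an exact return to baseline, so give the fold changes with intervals too. The detectable rise subsides somewhere between those two visits.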